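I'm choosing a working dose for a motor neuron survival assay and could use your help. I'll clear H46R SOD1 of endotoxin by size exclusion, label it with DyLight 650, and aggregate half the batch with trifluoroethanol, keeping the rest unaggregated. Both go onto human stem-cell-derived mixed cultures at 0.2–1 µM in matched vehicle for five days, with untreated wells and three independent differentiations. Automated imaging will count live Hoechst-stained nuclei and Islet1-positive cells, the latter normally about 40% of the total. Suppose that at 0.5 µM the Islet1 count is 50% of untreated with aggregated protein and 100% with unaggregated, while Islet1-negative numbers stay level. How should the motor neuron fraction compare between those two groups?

The motor neuron fraction should be about 25% with aggregated protein, compared with about 40% with unaggregated protein.

For every 100 cells in an untreated well, roughly 40 are Islet1-positive and 60 are negative. Unaggregated protein leaves both numbers unchanged. Aggregated protein leaves 20 positive cells and the same 60 negative ones, giving 20 out of 80. The fraction falls by less than half because losing motor neurons also shrinks the total, so the absolute Islet1 count relative to untreated is the more direct measure of survival.

You might wonder whether the dye is responsible, but both preparations come from one labelled batch in matched vehicle, and the unaggregated half causes no loss. Whether another aggregated protein would do the same matters for a later claim about SOD1 specificity, but it changes neither these fractions nor your choice of dose. On these numbers, 0.5 µM is a sensible working concentration, since 50% survival leaves room to detect both protection and worsening.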